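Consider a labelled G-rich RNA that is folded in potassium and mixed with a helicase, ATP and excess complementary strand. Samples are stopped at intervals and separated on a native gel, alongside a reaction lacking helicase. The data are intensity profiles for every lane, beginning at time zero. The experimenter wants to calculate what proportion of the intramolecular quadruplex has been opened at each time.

Annealing can leave a labelled strand in an intramolecular quadruplex, M, or an intermolecular one, H. Capture converts either into the same duplex, D. Typically M migrates fastest and H slowest, which can be checked using RNA alone, a duplex marker and lithium annealing to diminish H.

Every intensity scales with loading, so divide by T = M + D + H, extending the sum if other species appear. For three species, m + d + h = 1, and therefore:

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

Product thus measures the sum of two losses. It can rise substantially even when the first bracket is zero. Subtracting a control still leaves two contributions, and D/(D + M) also rises with M unchanged, so that ratio serves only when H is negligible throughout.

The question concerns the first bracket alone. Dividing it by the starting fraction gives:

U(t) = 1 − m(t)/m(0).

Credit the helicase only if U exceeds its trap-only value across replicates. A constant m means no detectable intramolecular unfolding. U omits strands that refold before capture, and represents only net change if the folds interconvert.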